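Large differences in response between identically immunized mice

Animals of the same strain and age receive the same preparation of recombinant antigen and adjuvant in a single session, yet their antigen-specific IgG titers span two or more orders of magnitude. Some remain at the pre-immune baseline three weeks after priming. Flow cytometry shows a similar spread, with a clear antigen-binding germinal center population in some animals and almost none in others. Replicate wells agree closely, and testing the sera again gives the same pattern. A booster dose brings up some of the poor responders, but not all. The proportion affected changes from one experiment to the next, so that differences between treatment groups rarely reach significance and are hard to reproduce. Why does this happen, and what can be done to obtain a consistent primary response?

The likeliest cause is uneven delivery of a marginal priming stimulus. Your repeat assays and flow data agree, so the variation is in the animals.

If you inject intraperitoneally, suspect that first, because some doses end up in gut, fat or the abdominal wall. Switch to subcutaneous injection at the tail base, 50 µl per side, under brief isoflurane. Use an insulin syringe, pause before withdrawing, and record leaks.

Next, check the formulation. Alum settles and emulsions can separate, so remix before loading each mouse's syringe. With alum, spin an aliquot and confirm that little protein remains in the supernatant.

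The antigen may also be too weak to recruit rare B cells or T cell help reliably. Try 10 to 20 µg with a saponin adjuvant or alum plus CpG. If that fails, multimerize it or attach a helper epitope such as PADRE.

To distinguish these, compare your current method, careful subcutaneous delivery, and subcutaneous delivery with stronger adjuvant, using six to eight mice each, mixed across cages. Include a little ovalbumin and measure both titers on day 21. Mice that miss both antigens point to delivery, while uniform ovalbumin responses point to your antigen. Leave ovalbumin out of later experiments, since it can compete, and size those from the pilot's variance in log titers.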